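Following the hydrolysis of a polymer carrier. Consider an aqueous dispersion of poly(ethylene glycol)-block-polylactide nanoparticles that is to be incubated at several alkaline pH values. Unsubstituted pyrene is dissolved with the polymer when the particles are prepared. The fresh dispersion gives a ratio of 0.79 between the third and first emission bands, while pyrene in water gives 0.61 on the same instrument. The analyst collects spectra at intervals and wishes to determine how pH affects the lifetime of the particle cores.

The interpretation of a pyrene signal depends on where the probe begins. When pyrenylmethyl groups are bonded to the ends of poly(ester amide) chains, intact particles may already give a water-like ratio. Hydrolysis then raises the value, sometimes through a maximum, and rates are compared by the time of that maximum.

In the present example, the probe is unattached and the starting ratio is clearly higher than that of water. Pyrene therefore occupies a less polar interior, and the standard analysis is appropriate. As the cores dissolve, the probe enters water and the ratio decreases.

Excite near 335 nm, locate the first and third maxima near 373 and 384 nm, and calculate R = I_III/I_I. Keep the temperature and slit widths constant. Include a neutral dispersion as a control and a pyrene blank in each buffer. Plot R against time, and note when it reaches [R(0) + R(blank)]/2. A shorter time indicates faster loss of the hydrophobic cores. The ratio describes the surroundings of the probe, so measuring the fraction of bonds cleaved requires a separate chemical analysis.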